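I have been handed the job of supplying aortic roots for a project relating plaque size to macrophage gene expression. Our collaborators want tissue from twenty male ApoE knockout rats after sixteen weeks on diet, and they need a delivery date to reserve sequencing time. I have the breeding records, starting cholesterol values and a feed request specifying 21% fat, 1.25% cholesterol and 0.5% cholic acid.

Any date I give assumes that the rats reach week sixteen. With this Paigen recipe, I might have none by week three. Its good record in wild-type rats is misleading, because knockouts can die unannounced within two weeks, apparently of pulmonary edema. Salvaged tissue would probably reflect acute lipid overload and tell us little about established plaque.

My first question for the collaborators is whether small lesions provide enough material. If so, I can use chow and harvest at six months of age.

If they need more, I must add at least four weeks to try a milder diet on a few knockouts. Results elsewhere conflict, and nobody has pinned down a safe threshold, so I have to check our line directly. I will look at breathing and activity twice daily and draw lipids before starting, around day five and every week. I will pull the diet if values keep shooting upward, euthanize any rat fighting for breath, and examine casualties for edema and emboli, either of which rules it out.

The sequencing reservation can wait for that answer.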